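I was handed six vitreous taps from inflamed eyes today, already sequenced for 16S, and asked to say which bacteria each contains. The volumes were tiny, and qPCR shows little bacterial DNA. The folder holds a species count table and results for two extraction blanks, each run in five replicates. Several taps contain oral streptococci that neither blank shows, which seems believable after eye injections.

I am tempted to keep whatever the blanks lack. But most reagent contaminants average one molecule per PCR or less, so which tube receives them is luck. Believability won't help, because mouth bacteria are common contaminants too.

First I need to confirm that the blanks were divided before amplification and share a dominant contaminant. Replicates divided afterward would agree regardless.

If that holds, I'll remove clusters under 50 reads and list each blank's five leading taxa. Within each tap, the most abundant of those sets C. Supposing C were 4,000 reads, I would accept taxa above 4,000, call those from 800 to 4,000 likely if no blank has them, and omit the rest, streptococci included. I may lose real organisms present at a few copies. The one-fifth cutoff rests on limited evidence, so I'll check where sporadic taxa multiply in our blank replicates, relative to each replicate's top contaminant.

Taps without a consistent yardstick need replicate PCRs, from which I'll trust only repeat detections that the controls don't account for.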